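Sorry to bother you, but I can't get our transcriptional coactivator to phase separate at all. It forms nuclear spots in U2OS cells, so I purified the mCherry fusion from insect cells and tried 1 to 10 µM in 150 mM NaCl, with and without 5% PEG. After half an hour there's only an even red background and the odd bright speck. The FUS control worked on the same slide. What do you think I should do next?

I'd next try lower salt and more protein, since you may simply be outside the phase boundary. The FUS control shows that your imaging works, but coactivators often need a stronger push or a partner.

First spin the stock for ten minutes at top speed, measure the supernatant and run a gel. The specks are probably a little aggregate, and you want to know that the rest is full length, because clipped mCherry still glows. Exchange into assay buffer if the stock brings in much salt or glycerol.

Then try 10, 25 and, if possible, 50 µM protein at 50, 100 and 150 mM NaCl, with and without 10% PEG 8000. Look at the coverslip surface after ten minutes and an hour for spheres that fuse.

If that stays clear, add what it meets in the nucleus. I'd start with a transcription factor it binds, ideally with DNA carrying several binding sites, then titrate RNA, which can promote droplets at low levels and dissolve them at high ones. Insect cells may also have phosphorylated it, so compare a sample treated with lambda phosphatase. Remove any MBP tag, too.

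If it still won't condense, test whether it enters droplets formed by a partner. Nuclear spots can reflect binding to chromatin or recruitment to other condensates, so staying soluble alone may be the right result.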